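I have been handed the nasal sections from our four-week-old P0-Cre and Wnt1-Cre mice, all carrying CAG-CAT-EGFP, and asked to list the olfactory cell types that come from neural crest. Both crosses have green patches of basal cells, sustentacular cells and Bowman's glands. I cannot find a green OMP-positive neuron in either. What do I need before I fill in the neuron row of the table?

A cell glows only if its reporter recombined and stays expressed, so my crosses share their blind spots. CAG-CAT-EGFP can leave receptor neurons dark beside bright neighbours with either driver, whereas P0-Cre with ROSA26-lacZ labels some. I'll breed that cross and co-stain for β-galactosidase and OMP.

Before writing "none", I need near-complete neuronal labelling at four weeks with germline Cre, plus evidence that the reporter recombines when my drivers act. Silencing is unproven and other labs' results are mixed, so I'll compare both reporters myself, using antibodies for each.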